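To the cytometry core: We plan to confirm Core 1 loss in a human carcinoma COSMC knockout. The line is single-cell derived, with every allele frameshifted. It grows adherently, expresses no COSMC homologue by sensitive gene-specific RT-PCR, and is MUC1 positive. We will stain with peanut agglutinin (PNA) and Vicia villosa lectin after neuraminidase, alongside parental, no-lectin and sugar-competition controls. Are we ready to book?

Reply: Surviving wild-type cells are most people's first concern, but your fully genotyped single-cell clone answers that.

Your design removes one factor and reads a final product, which can mislead when something else fills the vacancy. Bacteria engineered to insert phosphoserine, for instance, can finish a protein with an ordinary amino acid, disguising the failed insertion. In human COSMC knockouts such as HEK293, the apparent substitute is COSMC2, formerly regarded as a pseudogene. It probably keeps enough synthase folded to leave a little real Core 1.

It must be expressed to do so, however, and your knockout expresses no COSMC homologue. There is therefore no reason to make a second knockout. Book the session with the controls you list, and look for loss of PNA binding together with bright Vicia villosa staining.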